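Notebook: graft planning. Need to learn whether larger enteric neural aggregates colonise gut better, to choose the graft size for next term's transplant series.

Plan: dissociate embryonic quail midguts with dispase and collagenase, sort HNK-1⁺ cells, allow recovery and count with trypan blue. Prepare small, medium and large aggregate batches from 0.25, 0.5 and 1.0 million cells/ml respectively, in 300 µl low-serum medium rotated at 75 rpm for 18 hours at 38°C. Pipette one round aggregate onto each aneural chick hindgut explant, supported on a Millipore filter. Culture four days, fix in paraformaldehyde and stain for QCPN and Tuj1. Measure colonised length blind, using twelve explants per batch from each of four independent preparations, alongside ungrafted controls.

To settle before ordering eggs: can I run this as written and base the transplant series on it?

If all three batches colonised equally well and the ungrafted guts stayed empty, you would probably conclude that size does not matter. Yet nothing in the plan establishes that the grafts differed in size. Small, medium and large are labels for seeding concentrations. In rotating culture, extra cells can produce more aggregates instead of bigger ones, because shear and adhesion help set the diameter, and every batch turns at 75 rpm. Sizes also vary within a vessel, and choosing one round, easily pipetted aggregate could narrow the differences further. Four preparations would repeat that problem, and the starting size cannot be recovered once cells have dispersed into the gut.

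A positive result could mislead too. A larger aggregate covers more gut when it is placed, so it could give a longer stained region without its cells migrating any further. This would be minor if migration extends for millimetres, but it could account for a difference between batches of roughly one or two hundred micrometres. Seeding concentration might also affect cell condition, which you could separate from size only by comparing measured aggregates within batches.

The other concerns are weaker. Residual chick neurons would not be mistaken for donor cells, because QCPN identifies quail cells and ungrafted explants test whether the host is aneural. Tuj1 misses undifferentiated cells at the migration front, but QCPN detects them. Damage from digestion and sorting is shared across batches, and you allow recovery and count viable cells. Four days should be enough for measurable invasion.

I would not base the transplant series on this as written, because I think overlapping graft sizes are a substantial risk, though not a certainty. Order the eggs, with two changes. First, photograph and measure each aggregate before grafting, selecting clearly different sizes and analysing colonisation against actual diameter, allowing for batch and preparation. Second, record each graft's position at placement and measure colonised length outward from its original edge.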